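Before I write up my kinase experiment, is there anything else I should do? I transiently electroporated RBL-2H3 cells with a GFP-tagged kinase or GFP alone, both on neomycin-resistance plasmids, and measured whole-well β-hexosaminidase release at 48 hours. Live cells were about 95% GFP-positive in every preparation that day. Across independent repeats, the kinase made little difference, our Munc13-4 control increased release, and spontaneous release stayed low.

Your cultures were already about 95% positive when assayed, so the wells represent expressing cells closely. Untransfected cells hide a substantial part of an effect when they are numerous, as in a half-positive culture. That is when G418 from 24 to 48 hours is worthwhile. Here they would shrink an effect by only about a twentieth, so selection offers little.

Go ahead with your usual analysis. Compare fractional release across the independent electroporations, give the confidence interval, and report that kinase overexpression had no clear effect under these conditions.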